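Seeing healthy colon cell sheets on a standard membrane, you might decide that the support needs no improvement. But remove oxygen from their upper surface and add bacteria, and they break down, while sheets on a collagen film over larger pores hold, possibly because it's softer and spreads nutrients.

An advantage can stay invisible until something demands it.

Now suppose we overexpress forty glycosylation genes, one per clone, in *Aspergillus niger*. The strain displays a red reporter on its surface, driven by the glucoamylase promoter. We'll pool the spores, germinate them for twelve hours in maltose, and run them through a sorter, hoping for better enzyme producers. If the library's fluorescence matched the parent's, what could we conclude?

Very little, because we'd be judging equipment that has hardly been used. Spare capacity adds nothing while the existing capacity copes. Our germlings are the unchallenged cell sheets, and days of heavy secretion are the missing hardship. We could discard forty genes with winners among them.

In *Trichoderma reesei*, such libraries can match the parent as germlings yet yield hypersecretors later, probably because glycosylation limits output only under load. There you induce mycelium for about 72 hours, digest the walls, and sort protoplasts, which keep enough reporter despite its surface location.

For *Aspergillus* that's a suspicion, so test it. Follow secretion over time, harvest once it climbs strongly, and confirm that protoplasts still fluoresce. Look for a bright tail beyond an identically treated parent, sort it into medium with 1 M sorbitol, and assay the regenerated clones in flasks.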